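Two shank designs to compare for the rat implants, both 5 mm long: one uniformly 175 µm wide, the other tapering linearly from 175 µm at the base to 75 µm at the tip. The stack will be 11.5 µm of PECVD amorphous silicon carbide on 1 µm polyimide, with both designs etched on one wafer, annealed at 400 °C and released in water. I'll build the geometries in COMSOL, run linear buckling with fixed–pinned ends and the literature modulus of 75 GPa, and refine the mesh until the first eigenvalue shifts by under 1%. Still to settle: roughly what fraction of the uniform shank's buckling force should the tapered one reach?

The tapered shank should reach roughly 0.7 of the uniform shank's buckling force.

Both will buckle through their thickness, so local bending stiffness is proportional to width times thickness cubed. With identical stacks, only width differs. The taper averages 125 µm, and 125/175 is 0.71. Strictly, width should be weighted by the squared curvature of the buckling mode, but for a uniform fixed–pinned column that weighting is centred at midspan and gives the same figure. This is a slight overestimate because bending shifts toward the narrower end, so expect a ratio in the high 0.6s.

For scale, using 20.2EI/L² for the carbide alone gives roughly 1.3 mN for the uniform shank and hence about 0.9 mN for the taper. The thin, soft polyimide adds little.

Would an incorrect modulus or idealised ends spoil the comparison? The modulus multiplies both forces equally and cancels, and sharing a wafer and anneal should keep film properties and thickness closely matched. Different end restraint could change the absolute forces severalfold, but it would move both together and affect the ratio only modestly. A clamped base with the tip caught on tissue is reasonably represented as fixed–pinned for either design. Neither assumption undermines the estimate.

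Run the model as planned, expecting the taper to cost about 30% of the buckling force.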